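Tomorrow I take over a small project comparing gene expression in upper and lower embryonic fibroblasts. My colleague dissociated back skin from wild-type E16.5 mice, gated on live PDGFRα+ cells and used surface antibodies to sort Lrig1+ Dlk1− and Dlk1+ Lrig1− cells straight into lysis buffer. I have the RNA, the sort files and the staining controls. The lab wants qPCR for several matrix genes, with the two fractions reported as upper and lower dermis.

Before naming the samples, I should consider whether Lrig1 really means upper dermis here. That shorthand fails in efficiently induced Lrig1-CreER traces. Whereas a sparse E16.5 pulse mainly labels arrector pili and dermal papilla, an efficient one leaves adult skin with label in many sheath cells, in reticular fibroblasts and in scattered Sca1+ cells of the adipocyte layer. Permanent marking of weak expressers might be responsible, or cells might mix afterwards.

Our embryos were wild type, and the cells were selected by the proteins they carried on the day of collection. There was no recombination to turn weak expression into a bright, lasting mark, and no interval in which descendants could spread. The standard E16.5 division into upper Lrig1+ and lower Dlk1+ fibroblasts applies, so I will keep the proposed names.

I will review the gates and RNA quality as I normally do, then run the qPCR. After normalising to stable reference genes, I will compare the paired fractions from each independent preparation and report the differences as those between upper and lower fibroblasts at E16.5.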